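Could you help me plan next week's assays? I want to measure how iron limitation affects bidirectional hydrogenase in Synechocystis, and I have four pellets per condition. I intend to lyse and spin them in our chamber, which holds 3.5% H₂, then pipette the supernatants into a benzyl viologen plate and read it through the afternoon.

Add desalting and a thiol between the spin and the plate. Otherwise, despite the chamber, you risk missing half the activity and seeing traces flatten early.

1. Flush a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Apply 0.5 mL of supernatant and recover about 2.5 mL.
2. Quantify protein, then adjust to 0.5 mg/mL with 2.5 mM fresh reduced glutathione. Reserve 10 mM for air-exposed samples, since it lengthens the lag.
3. Dilute elevenfold into H₂-equilibrated buffer at 30°C, with 1 mM final viologen. Follow 545 nm for 200 minutes, including thiol-only and hydrogenase-free controls.
4. Take blank-corrected slopes per minute over the opening half hour, the fastest half hour, and minutes 120–150. Multiply by well volume in mL and divide by (2 × absorbance per mM × mg protein) for µmol H₂/min/mg. Calibrate using titanium(III) citrate-reduced dye.

This recipe has had little validation, so start by testing one extract before the column, after it, and after adding glutathione.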